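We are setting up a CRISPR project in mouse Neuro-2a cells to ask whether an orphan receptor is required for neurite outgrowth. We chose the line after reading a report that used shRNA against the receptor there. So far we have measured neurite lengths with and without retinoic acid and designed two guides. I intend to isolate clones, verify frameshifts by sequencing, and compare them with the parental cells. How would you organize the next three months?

Nothing in your plan measures how much receptor the parental cells make. Cas9 can edit a silent gene, so sequencing could certify a perfect knockout that removes nothing. Ordinary differences between clones might then pass for a phenotype. The shRNA report cannot settle this, since a faint qPCR signal or a cross-reacting antibody can make a nearly absent target look present.

Make expression the condition for starting cloning.

First, gather untreated or vehicle samples from several Neuro-2a RNA-seq projects on other subjects. Their authors had no stake in your receptor. Note any uncertain identities or controls that received a treatment. Keep retinoic acid samples as a separate group, because differentiation could switch the gene on.

Second, divide the receptor's value by the sample's protein-coding total and multiply by 1,000,000. Set this beside the figure for Tbp, a modest housekeeping transcript. Read only large differences across counts, FPKM and TPM, and disregard zeros from libraries that barely detect modest genes. Values consistently under roughly one part per million should send you looking for another line, despite the report.

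Third, assay your own cells and the alternatives, with and without retinoic acid. Use intron-spanning qPCR with a positive sample and controls lacking reverse transcriptase or template. Compute 2^−(Ct receptor − Ct Tbp), and be wary of Cts in the mid-thirties or a lag of about five cycles or more. Test protein with an antibody that distinguishes known positive and negative lysates. Convincing expression here overrides the public tables, since stocks vary and scarce transcripts sometimes matter.

Fourth, edit only an expressing line. If none is available, compare receptor overexpression with empty vector, accepting that this asks only whether the receptor can promote outgrowth.

Finally, require loss of protein, the same phenotype with both guides, and rescue by a guide-resistant construct.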